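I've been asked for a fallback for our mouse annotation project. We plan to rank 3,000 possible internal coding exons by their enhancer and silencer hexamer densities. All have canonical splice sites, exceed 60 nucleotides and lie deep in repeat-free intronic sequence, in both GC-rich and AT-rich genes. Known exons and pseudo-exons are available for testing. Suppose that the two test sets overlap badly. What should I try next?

A longer motif list is tempting, but it would still put sites from very different regions on one absolute scale. Wherever the background varies, a high reading can mean either that the site is unusual or that everything nearby reads high. Measuring the site more thoroughly won't tell those apart.

Here the background is the intron. A pseudo-exon in an enhancer-rich, silencer-poor stretch would be promoted, and a real exon that only looks good beside its neighbors would be dropped. I might then wrongly decide that the motifs carry little information. In humans, real exons contrast with their flanks while most pseudo-exons don't, and using this helps most for silencers. I suspect the same in mouse, but need to check.

So I'll score each candidate against its own introns. I'll remove 3 nucleotides from each exon end and take 100 from each flank, leaving out the 20 upstream and 6 downstream that carry splice signals. Counting each motif-covered position once gives exonic coverage, De, and pooled flank coverage, Di. For each list, the score is (De − Di) / max(De, Di), or zero if both are zero. If this transfers, known exons should come out positive for enhancers and negative for silencers, with pseudo-exons near zero. I'll fit mouse cutoffs by cross-validation and compare both methods on held-out genes.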